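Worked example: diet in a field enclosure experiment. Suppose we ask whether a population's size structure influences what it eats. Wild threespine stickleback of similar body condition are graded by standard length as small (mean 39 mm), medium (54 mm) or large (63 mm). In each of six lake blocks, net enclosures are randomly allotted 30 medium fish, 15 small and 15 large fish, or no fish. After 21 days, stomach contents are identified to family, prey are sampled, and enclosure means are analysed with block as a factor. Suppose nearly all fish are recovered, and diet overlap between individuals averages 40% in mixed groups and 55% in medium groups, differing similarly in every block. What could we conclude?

Prey pass from the enclosure into a stomach, survive digestion long enough to be identified, and finally become proportions in an overlap score. At the source, uneven supply or depletion could alter diets. However, treatments are randomised within blocks, fish numbers are equal, and biomass is closely matched, since the average of 39 cubed and 63 cubed is within about 2% of 54 cubed. With nearly all fish recovered, selective loss cannot plausibly explain a 15-point gap.

In the stomach, soft prey disappear first, and only recent meals remain. Small fish may also hold fewer items, which lowers apparent overlap by chance. This would have to affect many stomachs severely to produce the whole gap, and the large fish should partly offset it. Resampling at the observed prey counts would show its contribution. Identification to family then discards finer distinctions, which tends to hide diet differences.

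The consistent result supports the conclusion that mixed size structure reduces overlap in recent diet, by about 15 percentage points under these conditions. Small and large fish may simply eat different prey, so the result does not by itself show that individuals changed their preferences or competed less. Comparing overlap within and between size classes would show where the difference lies.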